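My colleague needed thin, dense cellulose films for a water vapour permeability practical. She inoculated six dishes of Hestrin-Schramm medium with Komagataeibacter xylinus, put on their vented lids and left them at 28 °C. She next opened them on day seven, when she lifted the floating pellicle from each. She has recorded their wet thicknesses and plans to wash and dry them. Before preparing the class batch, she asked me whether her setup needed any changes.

Her procedure is sound. Floating pellicles become a problem when medium is added from above to prolong growth, because even small feeds can submerge them and start separate sheets. That situation calls for anchoring the first pellicle in mesh with openings near 1 mm. Her dishes received nothing between inoculation and harvest, so no feed could have covered the films. Ordinary unfed culture also gives the denser dried material she wants. She should wash and dry these films as planned, and grow the class batch the same way, without mesh.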